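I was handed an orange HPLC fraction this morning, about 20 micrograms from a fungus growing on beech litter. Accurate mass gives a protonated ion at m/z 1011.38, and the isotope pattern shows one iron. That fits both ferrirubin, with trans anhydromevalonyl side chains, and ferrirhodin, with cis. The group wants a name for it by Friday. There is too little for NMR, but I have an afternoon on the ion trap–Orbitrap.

What I need is an ion whose fragmentation depends on geometry. The one at 1011 will not serve, since both ferric isomers give similar spectra. Getting the iron out is therefore my first job.

I will warm an aqueous portion with excess 8-hydroxyquinoline at 60 °C for 30 minutes, extract five times with chloroform, and desalt the water layer on C18. I am risking only a portion because the recipe was meant for milligrams.

Then I will isolate the protonated ligand at 958.47, avoiding metal adducts, and fragment it at around 35% normalized collision energy and to either side.

A busy spectrum with a strong 828.399 means trans: an internal hydroxyornithine (130.074 Da) has left while all three acyl groups stay. I would expect 716.35 alongside it. A sparse ladder at 846.42, 734.37 and 622.32, in acyl steps of 112.052 Da, means cis.

Cis can also give a small 828.410 by losing acyl plus water, so I will set the resolving power near 100,000. My entry will read "assigned by MS/MS", and an intermediate pattern will mean ordering standards.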